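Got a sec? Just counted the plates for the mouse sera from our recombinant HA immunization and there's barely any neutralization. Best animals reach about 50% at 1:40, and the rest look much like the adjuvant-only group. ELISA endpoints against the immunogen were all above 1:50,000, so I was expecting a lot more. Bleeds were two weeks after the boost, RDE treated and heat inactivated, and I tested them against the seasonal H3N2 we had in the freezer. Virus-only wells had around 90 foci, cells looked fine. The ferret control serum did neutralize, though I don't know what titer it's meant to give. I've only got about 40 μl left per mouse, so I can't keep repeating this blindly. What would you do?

My best bet is a mismatch between your immunogen and the freezer virus. H3N2 drifts enough that a few seasons can wipe out most neutralization, and the ferret serum only shows that the assay can detect it. I'd hold off using more mouse serum and work through these in order.

1. Check the strains. Compare the two HA sequences and passage histories, since egg adaptation can also change antigenicity. If they differ meaningfully, get a virus matching the immunogen.

2. Check the immunogen. Monomeric or misfolded HA can give huge ELISA titers with little neutralization, and antibodies to the tag or trimerization domain count in that ELISA too. Run size exclusion and test binding to a conformation-specific antibody. Then test the sera on an independent HA trimer with different tags, which takes under 1 μl each.

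3. Check assay sensitivity. Ninety foci is a sensible input, so this is less likely, but ask the supplier for the ferret serum's expected titer and strain. If you're more than about fourfold low on that strain, sort out the assay using ferret serum alone.

Then do one decisive run with the matched and freezer viruses side by side. Pool 3 μl from each of your best few mice, do the same for the adjuvant group, and run twofold dilutions from 1:40 alongside the ferret serum. Remember to count any dilution from the RDE treatment. Neutralization of only the matched virus means mismatch, and you can go on to titrate individual mice. If both fail while the ferret serum performs properly, suspect the immunogen or a weak response.

In that case, if the mice are still available, boost with verified trimeric HA and a squalene emulsion adjuvant, then bleed two to three weeks later. Treat 50% at 1:40 as borderline for now, and keep at least 20 μl per mouse frozen. I wouldn't spend any on HAI, as many recent H3N2 viruses agglutinate poorly.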